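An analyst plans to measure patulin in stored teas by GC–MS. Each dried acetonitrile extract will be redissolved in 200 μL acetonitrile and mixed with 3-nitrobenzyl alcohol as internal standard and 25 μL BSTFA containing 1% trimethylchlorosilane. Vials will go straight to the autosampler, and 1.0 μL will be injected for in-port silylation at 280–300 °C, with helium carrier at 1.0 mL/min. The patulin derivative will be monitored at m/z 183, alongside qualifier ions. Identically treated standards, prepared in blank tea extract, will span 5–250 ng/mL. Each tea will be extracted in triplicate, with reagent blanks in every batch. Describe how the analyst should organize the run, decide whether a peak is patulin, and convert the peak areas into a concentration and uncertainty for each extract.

First, is a moment in the injector enough for silylation? Patulin has one accessible hydroxyl, BSTFA is in large excess, and the inlet is very hot, so reaction should be fast. Incomplete conversion matters only if it differs between samples and standards or destroys sensitivity. Matrix-matched standards and a silylatable internal standard make a serious bias unlikely. Moisture or a fouling liner could cause drift, which dry extracts and check standards should control.

So we can proceed as planned. We run reagent blanks, unspiked blank tea and calibrants, then randomized samples, with a check standard about every ten injections and a blank after high concentrations. We also include tea spiked before extraction.

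We accept a peak as patulin when its retention matches the standards within about 0.1 minute, m/z 183 and qualifiers such as 226 coincide, their ratios agree within about 30%, and blanks are clear.

We fit the patulin/internal-standard area ratio against concentration, weighting if needed. Each extract's concentration is its ratio minus the intercept, divided by the slope, and anything above range is diluted in blank extract. If standards are defined on the same 200 μL basis, multiplying by 0.200 mL and dividing by tea mass gives ng/g. Each extract's uncertainty comes from the calibration's inverse prediction interval and standard preparation. For each tea, we report the triplicate mean, combining its standard error with shared calibration and recovery uncertainties, with a coverage factor for about 95% confidence.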